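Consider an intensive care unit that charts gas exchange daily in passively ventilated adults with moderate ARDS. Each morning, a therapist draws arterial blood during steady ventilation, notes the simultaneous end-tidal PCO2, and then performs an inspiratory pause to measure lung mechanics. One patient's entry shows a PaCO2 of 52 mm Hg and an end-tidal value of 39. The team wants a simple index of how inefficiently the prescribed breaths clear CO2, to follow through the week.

The usual approach is to divide the arterial-to-end-tidal difference by PaCO2 and call the result the end-tidal alveolar dead-space fraction. Its flaw is that the name suggests a fixed dilution that would apply to any breath. After a 10-second inspiratory hold and a 4-second expiration, the average gap disappears even in non-severe ARDS, and the first exhalation reads slightly above arterial. Gas equilibration, reopening of collapsed units and emptying of slow units are the likely causes. A fraction taken from ordinary breaths therefore misleads when used to predict or correct a post-hold reading.

In this unit, both values are collected before the pause, and the question concerns the prescribed breaths themselves. PaCO2 is measured directly, and nothing is being carried over to a different breathing pattern. The standard calculation is appropriate.

1. Confirm that ventilation and circulation were steady when the pair was recorded, and that the waveform showed no leak or breathing effort.
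2. Subtract end-tidal from arterial PCO2. For this entry, 52 − 39 = 13 mm Hg.
3. Divide by the arterial value, which gives 13/52 = 0.25.
4. Chart the result with tidal volume, rate, expiratory time, positive end-expiratory pressure and body position.
5. Repeat each morning in the same order, marking any change in those conditions.

The value of 0.25 means that end-tidal PCO2 lies a quarter below arterial at the current settings. A rising fraction under comparable conditions suggests less efficient CO2 exchange. It can reflect uneven ventilation and perfusion, shunt or reduced cardiac output, so it should not be read as the literal proportion of lung without blood flow.

No extra manoeuvre or correction is needed. Substituting a breath taken after a long hold would conceal the very difference that the team wishes to follow.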